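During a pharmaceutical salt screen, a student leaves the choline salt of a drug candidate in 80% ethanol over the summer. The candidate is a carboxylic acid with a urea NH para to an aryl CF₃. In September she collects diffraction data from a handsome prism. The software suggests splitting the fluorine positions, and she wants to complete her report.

**Why should she hold off splitting them?**

Months in aqueous ethanol may have hydrolysed CF₃ to COOH. Partial fluorines can absorb oxygen density and hide that.

**How can she tell?**

She should calculate a difference map without fluorines. Two peaks about 123° apart on a planar carbon suggest carboxyl. She should also check the liquor and washed crystals by high-resolution negative electrospray for a 23.998 Da decrease.

**When is splitting justified?**

It is justified once the parent mass and three peaks, or a ring, support CF₃. Conversion has little precedent and cannot be assumed either.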